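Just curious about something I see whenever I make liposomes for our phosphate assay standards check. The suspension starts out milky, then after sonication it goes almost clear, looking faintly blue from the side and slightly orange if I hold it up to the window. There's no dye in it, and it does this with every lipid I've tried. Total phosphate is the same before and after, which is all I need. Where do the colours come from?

The colours come from light scattering, the same effect that makes the sky blue and sunsets orange.

Your starting suspension contains multilayered vesicles, often a micrometre or more across. Particles that large scatter all visible wavelengths strongly and about equally, and the light bounces around many times before escaping, so it looks white, like milk.

Sonication breaks them into small vesicles, typically 25 to 100 nm across, well below the wavelength of light. These scatter far less, so the suspension clears, and what scattering remains strongly favours short wavelengths. In this Rayleigh regime it goes roughly as the inverse fourth power of wavelength, so blue at 450 nm is scattered about four times as much as red at 650 nm. From the side you see that scattered blue light. Against the window you see the light that passed straight through, which has lost some blue and so looks orange.

The effect depends on particle size and the refractive index difference between lipid and water, which is why every lipid you've tried does it. The phosphate stays the same because you've only rearranged the lipid into smaller packages.

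It's all perfectly normal, and that faint blue opalescence is a handy sign that sonication has worked. It shows up best against a dark background with a phone torch shining in from the side.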